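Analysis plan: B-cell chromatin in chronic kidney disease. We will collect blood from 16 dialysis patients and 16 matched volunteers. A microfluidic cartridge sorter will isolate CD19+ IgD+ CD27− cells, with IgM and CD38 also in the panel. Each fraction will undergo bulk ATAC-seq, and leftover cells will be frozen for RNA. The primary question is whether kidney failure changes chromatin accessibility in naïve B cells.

Before testing peaks, we will sequence B-cell receptors from every donor's leftover cells. Memory cells can enter this gate at rates that vary with disease, and their chromatin could resemble a change within naïve cells. A second pass through the cartridge would only repeat the same marker definition.

We will record isotype and mutations per sequence, expecting essentially unmutated IgM/IgD. Switched or substantially mutated sequences will count as memory-like, while one or two mutations alone will not. We will compare the memory-like fraction between groups and, if it differs, fit accessibility with and without that covariate. Peaks sensitive to adjustment will require single-cell confirmation.

Evidence on this gate is mixed, so our own measurements will decide. It can hold roughly a third memory cells when drawn on CITE-seq data, yet fluorescence sorts appear much cleaner, for unknown reasons.

Only demonstrated contamination will prompt a pilot of additional CD20, CD21 and CD24 gates. These sacrifice cells, have only computational support and cannot be relied on to remove disease confounding.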